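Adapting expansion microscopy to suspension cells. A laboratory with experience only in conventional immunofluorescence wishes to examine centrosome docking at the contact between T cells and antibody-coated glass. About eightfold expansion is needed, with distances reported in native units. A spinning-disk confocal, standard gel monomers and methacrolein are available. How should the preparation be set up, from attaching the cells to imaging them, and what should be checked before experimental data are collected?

Coat poly-L-lysine coverslips with anti-CD3 and anti-CD28 (10 µg/ml each). Settle cells for 10 to 15 minutes at 37 °C, fix for 10 minutes in warm 4% PFA, and anchor in 0.1% methacrolein for 7 to 10 minutes at 37 °C in a fume hood. Wash promptly in PBS, since longer anchoring leaves centrioles less expanded than the gel.

Embed in TREx gel (1.1 M acrylate, 2 M acrylamide, 0.15% each APS and TEMED), titrating bisacrylamide around 0.005 to 0.01% for eightfold expansion. Denature in SDS buffer at 95 °C for 90 minutes, stain for tubulin and CEP164, and outline the contact with fluorescent NHS ester. Expand in water and image cell side down on poly-L-lysine glass with a water objective.

First check pre/post registration for scale and distortion, centriole width (roughly 200 nm), and absence of docking without antibodies. The anchoring optimum may differ with your cells and gel, so compare 3, 7, 10 and 20 minutes if centrioles are narrow. Divide distances by each gel's validated factor.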